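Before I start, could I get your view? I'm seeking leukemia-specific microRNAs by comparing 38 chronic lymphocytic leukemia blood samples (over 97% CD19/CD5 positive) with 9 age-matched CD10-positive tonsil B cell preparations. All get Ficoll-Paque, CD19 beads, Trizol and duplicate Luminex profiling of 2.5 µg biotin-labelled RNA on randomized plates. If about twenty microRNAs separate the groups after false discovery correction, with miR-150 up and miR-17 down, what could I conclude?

Let's write down what sits on each side. On the left we have circulating leukemic cells, mostly not dividing. On the right we have CD10-positive tonsil B cells, which are largely germinal center cells, activated and among the fastest-dividing cells in the body. Matching age, beads and plates leaves that difference intact.

Now we add the two named results. Normally miR-150 is abundant in resting naive and memory B cells and falls in germinal centers. The miR-17 family, associated with MYC and proliferation, goes the other way. So if we replaced the leukemia samples with healthy resting blood B cells, we would still expect miR-150 up and miR-17 down. These normal shifts can be severalfold, enough to explain both findings and plausibly many of the other hits. False discovery correction won't remove them, because they are real differences between the cells.

We might also worry that we are comparing CD5-positive cells with mostly CD5-negative ones. That could contribute a few hits, but to dominate it would have to outweigh the contrast between resting and germinal center cells, which is unlikely. Matching CD5 alone would not be enough unless we also matched tissue and activation state.

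We can therefore conclude that about twenty microRNAs distinguish leukemic blood cells from germinal center B cells, but we cannot call them leukemia-specific. The likeliest reading of miR-150 and miR-17 is resting versus proliferating cells, with any true leukemia changes mixed into the same list. Before starting, we should make age-matched healthy blood B cells our main control, processed identically and ideally including CD27-positive memory and CD5-positive fractions. Getting 2.5 µg of RNA may require buffy coats or leukapheresis. We can keep the tonsil cells as a reference for normal activation, and pursue the microRNAs that differ from both the resting and germinal center populations.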